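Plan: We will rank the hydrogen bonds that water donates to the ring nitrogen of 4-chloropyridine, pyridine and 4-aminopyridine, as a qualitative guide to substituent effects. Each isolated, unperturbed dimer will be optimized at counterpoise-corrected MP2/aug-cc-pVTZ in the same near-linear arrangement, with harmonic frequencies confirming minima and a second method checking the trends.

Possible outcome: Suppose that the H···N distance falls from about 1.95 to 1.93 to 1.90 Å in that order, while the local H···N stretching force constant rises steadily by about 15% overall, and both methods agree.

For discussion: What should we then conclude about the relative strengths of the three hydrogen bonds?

The distance and the force constant would be telling us the same thing, with the contact becoming both shorter and stiffer from 4-chloropyridine through pyridine to 4-aminopyridine. Strictly, these describe the position and curvature of the potential well, so we should ask whether anything here is likely to separate them from its depth.

That can happen when a contact is squeezed by a rigid framework, crystal packing or an applied force, making it short and stiff without making it more favourable. Our dimers are isolated and relaxed to confirmed minima, so that explanation is unavailable. Comparisons can also fail across different kinds of bond, but we have the same donor, the same acceptor atom and the same near-linear arrangement throughout. The para substituents are too remote to crowd the water or bind it directly.

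A normal-mode frequency could mislead us through changing masses or mixing with other motions, but a local force constant avoids both. Basis set superposition error could exaggerate binding, but we correct for it during optimization. The distance steps are small, at 0.02 and 0.03 Å, yet the remaining errors should largely cancel across such similar molecules, and agreement from a second method makes a quirk of MP2 unlikely. Anharmonicity should likewise shift all three in much the same way.

The order also makes chemical sense. Chlorine withdraws electron density and should make the ring nitrogen a poorer acceptor, while the amino group donates by resonance and should make it a better one. The 15% describes the change in stiffness, and our qualitative aim requires only its direction.

Given that outcome, we can confidently conclude that the hydrogen bond is weakest with 4-chloropyridine, intermediate with pyridine and strongest with 4-aminopyridine. We should report that ranking as planned, reading it as electron donation strengthening the bond and electron withdrawal weakening it in these dimers.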